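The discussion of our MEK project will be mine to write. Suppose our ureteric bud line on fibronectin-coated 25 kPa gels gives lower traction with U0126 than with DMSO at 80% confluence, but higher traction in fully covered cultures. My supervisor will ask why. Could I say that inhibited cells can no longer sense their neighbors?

Only as a hypothesis. The pattern itself is firm: controls pull nearly threefold less at full coverage, while inhibited cells stay level, so the ranking flips. Faulty mechanical sensing at adherens junctions and focal adhesions might explain that flatness, but it's unproven. I also can't assert that confluence lowers control traction, since culture runs might have different baselines. I'll seed one passage at two densities on one gel batch, measure all four conditions together, and repeat independently. My discussion will lead with the absolute tractions and which group changes.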